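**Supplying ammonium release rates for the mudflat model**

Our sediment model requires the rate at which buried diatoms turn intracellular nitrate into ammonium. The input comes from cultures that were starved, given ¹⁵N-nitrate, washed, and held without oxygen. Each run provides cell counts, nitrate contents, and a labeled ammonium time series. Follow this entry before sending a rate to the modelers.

1. Extract at least three washed samples at time zero, because leftover nitrate can leave the refilled store only about half labeled.
2. Measure labeled and total nitrate in each. Their ratio, f, cannot be read from the tracer bottle.
3. Divide the excess ¹⁵N-ammonium production rate per cell by f before scaling up. Otherwise, unlabeled ammonium goes uncounted and the modeled release may be halved.
4. Exclude external nitrate uptake or remeasure f, since the division assumes constant labeling.
5. Add another modeled sink only if a deficit survives this correction.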